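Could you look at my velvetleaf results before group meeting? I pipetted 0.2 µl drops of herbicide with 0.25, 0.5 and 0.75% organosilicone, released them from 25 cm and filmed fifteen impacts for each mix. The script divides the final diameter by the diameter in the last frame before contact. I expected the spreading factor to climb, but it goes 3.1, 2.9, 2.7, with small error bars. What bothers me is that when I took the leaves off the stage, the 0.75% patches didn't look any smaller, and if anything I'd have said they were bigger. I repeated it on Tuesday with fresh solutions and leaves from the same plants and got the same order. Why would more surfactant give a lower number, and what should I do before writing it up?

My best bet is air in the drops. Pipetted surfactant drops can trap bubbles, more often at higher concentrations, which enlarge the diameter you divide by without adding liquid. The ratio can then fall repeatably while the patches grow. Your drops should measure about 0.73 mm, and an increase to 0.83 mm would explain the whole decline.

You can check this before group meeting. Plot the initial and final diameters separately. If you only saved ratios, remeasure each drop's initial diameter and multiply back, since using 0.73 mm keeps the bias. If the initial diameter climbs, look for bubbles before contact. If there are none, suspect carryover on the tip, weigh a batch and use a fresh tip for each drop.

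The script could also be missing part of the patch. Organosilicones wick between velvetleaf hairs as a thin, faint film, so overlay the script's outline on five clips per mix. If it sits inside the wet edge, subtract a pre-impact frame and rethreshold, or trace by hand. Spreading also continues for tens of seconds, so if the edge is still moving in the last frame, you need a later endpoint.

If all three checks pass, the early decline may be real. Surface tension levels off at high rates, and organosilicone spreading can peak at intermediate ones.

Before writing up, repeat with the same fluorescent dye concentration in every mix, adding herbicide alone and a 0.1% rate. Photograph from above with a scale at 10, 30 and 120 seconds, and rank by area at equal liquid volume. If you need a ratio, divide the diameter calculated from area by 0.726 mm. Confirm the order with bubble-free drops, since bubbly ones can burst and cover more leaf. For the meeting, show both diameters and call the ratio provisional.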